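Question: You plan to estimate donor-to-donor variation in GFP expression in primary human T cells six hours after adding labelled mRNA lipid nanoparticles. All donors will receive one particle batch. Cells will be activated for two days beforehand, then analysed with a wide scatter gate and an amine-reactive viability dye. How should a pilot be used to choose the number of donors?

Model answer: Batch variation is excluded, since everyone receives the same preparation.

However, the variance will come from a percentage whose denominator relies on an unverified filter. When such a filter admits injured cells, differences in fragility masquerade as differences in response. Each donor's expression could be understated by a different amount, so the sample size would rest on the wrong variance.

In HeLa cells, lipid nanoparticles can quickly produce a low-forward-scatter population that takes up particles but scarcely expresses. The amine-reactive dye eFluor 450 can miss half, perhaps through poorer membrane entry, while propidium iodide/Annexin V misses almost none. For T cells this is only a suspicion, which the pilot should test. For each donor, compare treated and untreated scatter, back-gate particle-positive, GFP-negative cells, and check the dye against propidium iodide/Annexin V on unfixed, treated cells. If scatter is unchanged and the stains agree, use the ordinary variance. Otherwise calculate donor numbers from the main, stain-negative population, reporting damage separately.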